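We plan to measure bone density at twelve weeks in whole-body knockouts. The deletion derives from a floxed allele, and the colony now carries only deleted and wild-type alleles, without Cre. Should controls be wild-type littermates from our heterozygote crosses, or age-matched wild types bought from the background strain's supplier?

**Best answer.** A floxed ancestry raises the question of whether the reference is secretly active, which would shrink your effect. In splicing reporters, for instance, a "neutral" insert can suppress a splice site and make real suppressors look idle. Similarly, the Atf4 floxed allele MGI:4360510 is reported to leave Cre-negative homozygotes deficient, because its cassette disrupts the first splice donor.

That requires the controls to carry an insertion. Neither of your candidates does: both have two unmodified copies, whatever the ancestral allele did.

So choose on ordinary grounds, and use the littermates. They share the knockouts' mothers, housing and genetic background, all of which can affect bone. Match for sex and run the comparison as usual.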